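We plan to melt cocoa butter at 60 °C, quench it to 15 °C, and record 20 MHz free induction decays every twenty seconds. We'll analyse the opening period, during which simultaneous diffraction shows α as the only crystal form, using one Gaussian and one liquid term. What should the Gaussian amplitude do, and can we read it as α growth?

Giving each phase a single function can be risky, because fitted values compensate for whatever was wrongly fixed. A voltage dye, for example, looks too sensitive when calibrated with overstated sodium and chloride permeabilities. In cocoa butter, the α Gaussian can claim up to about 30% of the signal with no α present, probably by taking β/β′ signal that a single damped sinc fails to describe.

For that to happen, there must be β/β′ crystals supplying the signal. Your analysis covers only the period before they appear, so the crystalline signal belongs to α.

Expect the Gaussian amplitude to rise as the liquid amplitude falls, with a time constant near 12 µs. Fit as planned, divide the Gaussian amplitude by the total, and plot that against time as α growth.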